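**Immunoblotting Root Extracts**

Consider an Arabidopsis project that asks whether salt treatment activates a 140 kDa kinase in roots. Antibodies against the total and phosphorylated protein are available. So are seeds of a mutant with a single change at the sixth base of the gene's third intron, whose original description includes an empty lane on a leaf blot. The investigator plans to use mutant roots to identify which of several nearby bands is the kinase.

The tempting rule is to pick whichever band disappears in the mutant. Here that rule could lead the investigator to reject the correct band, because an allele that gives no detectable protein in leaves may still produce it in roots. An intronic substitution removes no coding sequence, and a weakened splice site can be used to different extents in different tissues.

Begin with the mutation's position and the tissue in which absence was established. The first two bases of an intron are nearly invariant, whereas changes farther in often permit some normal splicing. With a sixth-base change and an untested tissue, predict a band, perhaps a faint one, in both control and salt-treated roots.

Next, determine which possible products contain the epitope. An in-frame exon skip subtracts about 0.11 kDa per codon. Losing 30 codons would remove roughly 3 kDa, which is easily overlooked at 140 kDa.

The decisive step is to run roots from wild type, the splice mutant and a validated deletion line on one membrane before starting functional work. Include untreated and treated samples of each, extracted directly into denaturing buffer. Probe for total as well as phosphorylated kinase, since protein can be present without being phosphorylated. Give each antibody its own replicate membrane. Peroxide quenching leaves the first antibody attached, where it may hinder the second.

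A band found in wild type and the splice mutant but missing from the deletion indicates residual kinase. One found in all three is probably cross-reactive. Calculate the remaining share as follows:

Residual fraction = (mutant band / mutant loading signal) ÷ (wild-type band / wild-type loading signal).

Where kinase persists, use the deletion whenever complete absence matters. The surviving protein is not necessarily full-length or active, and the plant may still have a phenotype. Predict an empty lane only after verifying absence in roots with the same antibody.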